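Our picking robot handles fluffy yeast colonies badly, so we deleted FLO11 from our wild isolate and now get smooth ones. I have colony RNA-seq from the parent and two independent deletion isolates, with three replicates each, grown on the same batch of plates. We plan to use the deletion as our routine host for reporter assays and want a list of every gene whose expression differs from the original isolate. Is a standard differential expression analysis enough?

**Best answer:** Yes. The trouble with flo11Δ arises when its profile is read as the effect of smoothness, for example to explain a smooth aneuploid. The deletion changes many genes that loss of structure alone may leave untouched, so that question needs a smooth control that preserves FLO11 expression, such as cis3Δ.

You want to know everything that differs in the host you will actually use. A change matters to your reporters whether it comes from colony shape or from some other consequence of losing Flo11, so deletion versus parent is the right comparison.

Run the raw counts through DESeq2 or edgeR, confirm that FLO11 reads are essentially gone, and contrast each isolate with the parent. List genes that pass your false discovery threshold and agree between isolates, along with their fold changes. Investigate any large disagreement between isolates before choosing your host. Then check the list for the promoters you plan to use, and describe it as the effect of deleting FLO11 under your growth conditions.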